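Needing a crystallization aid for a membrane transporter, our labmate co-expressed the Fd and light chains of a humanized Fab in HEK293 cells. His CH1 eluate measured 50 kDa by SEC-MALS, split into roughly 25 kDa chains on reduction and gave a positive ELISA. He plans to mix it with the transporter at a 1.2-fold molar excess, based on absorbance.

He may have less Fab than he thinks. Some humanized Fd chains evade BiP and are secreted as disulfide-linked homodimers that match Fab in capture, size and gel behavior. A mixture would still give a positive ELISA. This happens in CHO cells, and its frequency in HEK293 is not established, so he should check directly. He should compare non-reduced intact LC-MS with calculated Fd–light, Fd–Fd and light–light masses, allowing for modifications and subtracting 2 Da per disulfide. If Fd–Fd appears, he should express again with extra light-chain plasmid and retest.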